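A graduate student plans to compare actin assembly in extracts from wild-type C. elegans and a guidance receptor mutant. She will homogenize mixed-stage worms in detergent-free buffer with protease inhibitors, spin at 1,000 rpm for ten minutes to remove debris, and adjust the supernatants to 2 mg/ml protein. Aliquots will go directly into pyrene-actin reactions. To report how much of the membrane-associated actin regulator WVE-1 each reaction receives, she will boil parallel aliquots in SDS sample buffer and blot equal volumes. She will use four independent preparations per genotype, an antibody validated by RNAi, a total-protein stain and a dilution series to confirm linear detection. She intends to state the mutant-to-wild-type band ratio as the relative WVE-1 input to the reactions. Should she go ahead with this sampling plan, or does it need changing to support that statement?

The claim concerns how much WVE-1 enters each reaction, so the test is whether the material on the blot represents the material pipetted into the pyrene-actin mixture. Here both are aliquots of the same adjusted supernatant, with no further fractionation between them.

Membrane association might seem to be a problem, since the buffer has no detergent. A spin at 1,000 rpm is very gentle, however, and should leave most small membrane fragments suspended while removing carcasses and large debris. Some WVE-1 may be lost in that pellet, perhaps more in one genotype than the other. But protein in the pellet reaches neither the reaction nor the gel. Its loss would matter for a claim about abundance in whole worms, which she is not making.

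Could the blot miss WVE-1 that the reaction receives? That would be a risk if she clarified the blot aliquots again before adding sample buffer. She instead boils them directly in SDS, which should dissolve the membranes and release the protein from its partners, so soluble and membrane-bound molecules are counted together. The band will not distinguish active from inactive WVE-1, but a statement about input does not require that.

The band could also mislead if it belonged to another protein or if detection were saturated. The RNAi validation addresses the first possibility and the dilution series the second. Protease inhibitors limit degradation, and the total-protein stain will reveal uneven loading or transfer. Because both extracts are at 2 mg/ml and she loads equal volumes, the band ratio corresponds to the ratio delivered by equal volumes of extract.

Finally, mixed-stage populations might differ in composition between genotypes. That could help explain why the inputs differ, but it would not make their measurement wrong, and four independent preparations will show how consistent the difference is. The general lesson is that a sample must be judged against the particular quantity being claimed.

We can be confident that this sampling matches her claim. She should go ahead as planned and report the mutant-to-wild-type band ratio as the relative WVE-1 input to the reactions.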